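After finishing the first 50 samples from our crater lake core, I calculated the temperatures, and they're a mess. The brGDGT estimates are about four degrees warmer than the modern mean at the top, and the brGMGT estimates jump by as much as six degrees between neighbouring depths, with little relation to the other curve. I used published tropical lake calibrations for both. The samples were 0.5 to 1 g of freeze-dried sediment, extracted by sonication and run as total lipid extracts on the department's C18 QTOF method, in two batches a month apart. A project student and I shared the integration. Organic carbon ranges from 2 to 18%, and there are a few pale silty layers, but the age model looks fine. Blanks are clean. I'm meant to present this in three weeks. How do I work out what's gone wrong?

My best bet is a mismatch between method and calibrations, compounded by peak assignment. Those calibrations generally use normal-phase APCI and individual isomers that C18 may not resolve. Different relative responses could offset the brGDGT temperatures, while the brGMGTs share exact masses with brGDGT-1b, 2b and 3b, so inconsistent picking could produce the jumps.

This week, plot both estimates against analyst, batch, peak area and organic carbon, marking the silty layers. Then both reintegrate ten samples blind, including the worst jumps. Disagreement calls for shared rules and MS/MS checks, where brGMGTs give mainly small losses and brGDGTs give large fragments near m/z 600. Include any m/z 1020 peaks just after brGDGT-1a, since brGMGT-1a can elute there on C18 as a double peak and pass for 1b. A batch step calls for reinjection in one sequence. Scatter in weak samples calls for concentrating or excluding them, while a carbon trend may reflect matrix effects, testable by fivefold dilution.

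Book normal-phase time now for about twelve cleaned-up polar fractions, including the core top. If the results change, rerun all 50.

If they hold, consider soil inwash at the silty layers or changing oxygenation. Check which temperature each calibration predicts, too. Errors are typically 2 to 3 °C, so your core-top offset isn't extraordinary.

If time runs out, present provisional brGDGT anomalies and brGMGT abundances.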